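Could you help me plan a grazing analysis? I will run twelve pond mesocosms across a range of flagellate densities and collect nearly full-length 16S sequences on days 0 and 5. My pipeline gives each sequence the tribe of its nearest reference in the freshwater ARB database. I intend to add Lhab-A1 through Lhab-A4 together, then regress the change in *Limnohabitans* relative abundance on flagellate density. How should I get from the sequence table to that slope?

A slope fitted to that sum could credit *Limnohabitans* with another lineage's response to grazing. In one version of this database, Lhab-A2 combines LimD, inside the genus, with GKS16, a relative of *Polaromonas*. Even an identical reference match cannot make that label settle the genus, so build the response variable first.

1. Start with Lhab-A1 and Lhab-A3. Leave out Lhab-A4, whose membership is unresolved.
2. For Lhab-A2, a workable approach is to realign your sequences in MAFFT together with the tribe's references and named *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*.
3. Check the placements in one bootstrapped tree. Clones FukuN55 and PIB-25 mark LimD, while clones GKS16 and JEG.e1 mark GKS16. Weak support leaves a sequence undecided.
4. Add only supported LimD sequences to the genus. List the remaining Lhab-A2 and all Lhab-A4 as Comamonadaceae with their tribe labels.

Divide the resulting genus count by total bacterial reads in each sample, and subtract day 0 from day 5 for each mesocosm. Regress those differences on flagellate density.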